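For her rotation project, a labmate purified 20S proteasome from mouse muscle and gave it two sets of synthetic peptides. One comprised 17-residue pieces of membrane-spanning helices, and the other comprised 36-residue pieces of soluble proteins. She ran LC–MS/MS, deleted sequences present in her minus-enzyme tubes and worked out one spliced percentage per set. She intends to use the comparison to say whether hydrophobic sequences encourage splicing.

Her membrane set could come out ahead without hydrophobicity promoting splicing at all.

The main concern is length. Short substrates offer fewer pairings, yet usually give higher spliced shares because more of their products keep an original end. Around half of such products are spliced, whereas internal products are closer to 13%. She should tag every sequence containing the first or last substrate residue, in either splice partner, and divide spliced by total unique products separately for tagged and untagged sequences. The internal comparison best addresses her question. Those benchmark figures are loosely established, so she should measure her own and add length-matched substrates.

The other concern is that hydrophobic peptides are especially prone to synthesis faults. A chain missing a residue can be cleaved into something that looks spliced, and her minus-enzyme tubes would never contain that fragment. She needs to search the undigested peptides for faulty precursors and remove every product sharing their junctions. Any splice central to her argument should then be reproduced from independently synthesized substrate.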